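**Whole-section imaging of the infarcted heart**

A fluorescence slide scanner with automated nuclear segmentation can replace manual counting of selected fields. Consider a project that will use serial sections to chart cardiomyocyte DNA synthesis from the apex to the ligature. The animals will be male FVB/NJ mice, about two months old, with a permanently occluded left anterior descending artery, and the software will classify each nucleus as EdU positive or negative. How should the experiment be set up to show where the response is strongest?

The most consequential setting is the injection schedule. A scanner can detect only DNA made while EdU was briefly available, and cardiomyocyte labeling in this model crests around days 12–15. It falls by about half over the next four days and has almost vanished at one month. Dosing in the week after surgery seems natural, but captures about one tenth of the peak or less, leaving a nearly empty chart however good the optics are.

Administer 200 µg of EdU intraperitoneally each day from day 12 to day 15, and fix the hearts on day 17. Combine EdU detection with a nuclear stain and Tnnt2 intronic RNAscope, and have the software accept only probe-positive nuclei as cardiomyocytes. At each level, outline the border and infarct zones and calculate their labeled fractions independently. These fractions measure DNA synthesis and do not establish division.

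Expect roughly five positives per thousand cardiomyocyte nuclei at the border and twenty per thousand in the infarct. With events this sparse, pool adjacent sections until each border zone estimate rests on several thousand nuclei.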